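How can a flawless count give the wrong answer? I've been reading about retinas mounted flat for microscopy. Dissection cuts away varying amounts of the margin, where cells are few, so totals come out low and densities high. Diseased retinas possibly lose more margin, which would disguise their cell loss.

What I take from this is that preparation can remove an untypical part of a specimen, and needn't remove it equally from all groups. Now for my own job.

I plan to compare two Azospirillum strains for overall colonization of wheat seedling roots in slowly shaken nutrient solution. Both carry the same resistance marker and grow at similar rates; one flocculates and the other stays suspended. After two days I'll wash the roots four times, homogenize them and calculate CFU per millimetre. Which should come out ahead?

I too would be counting only what preparation spares, and uneven losses can create or erase a difference. My washes are the dissection, and any loose outer biofilm is the margin. But I'd lose cells without losing root length, so my density would err downward. The suspended strain might win just because its rival sheds. That is a known hazard with floc-forming Bacillus, though only a suspicion for Azospirillum.

Retina workers compare a region preserved in every specimen. My equivalent, the firmly stuck layer, would omit growth I care about, since thick biofilms that rinse away may belong to the better colonizer. So I'll use two slow dips and photograph spare roots on either side of that step. I'll also move six colonized seedlings per strain into fresh solution beside sterile ones, and plate the new roots 48 hours later. If the pictures show major losses and the two rankings split, I'll give spread the greater weight.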